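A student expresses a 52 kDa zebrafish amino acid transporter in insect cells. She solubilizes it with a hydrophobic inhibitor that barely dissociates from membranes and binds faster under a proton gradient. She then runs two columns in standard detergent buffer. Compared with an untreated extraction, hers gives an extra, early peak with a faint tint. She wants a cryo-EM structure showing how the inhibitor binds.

**1. What matters most before she freezes grids?**

She should add inhibitor to the purified protein, starting at 100 µM, in molar excess, for two hours on ice. Membrane kinetics may not apply in detergent, so the first dose may never have bound or may have washed away. A gradient that speeds binding need not be essential for it.

**2. Does the early peak show a drug-bound oligomer?**

No, it establishes neither occupancy nor oligomerization. The tint hints at a host complex, so she should look for extra gel bands and search mass spectra against the insect proteome. A homogeneous partner could help align such a small protein. In that case, she should dose during extraction to obtain the particle and again after purification to fill the site.

**3. How will she know whether it worked?**

She must test it herself, because the evidence is narrow and labs report mixed outcomes. She should compare pocket density and conformation with and without the second dose, building ligand only where the map supports it.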